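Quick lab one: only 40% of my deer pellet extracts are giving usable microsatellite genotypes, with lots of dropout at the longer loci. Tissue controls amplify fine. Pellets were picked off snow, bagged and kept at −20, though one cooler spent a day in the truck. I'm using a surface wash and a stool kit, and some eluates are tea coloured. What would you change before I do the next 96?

I'd tackle PCR inhibition first, since tea coloured eluates suggest plant polyphenols. Degradation comes next, as it also hits long loci hardest.

Before the 96, run a dozen failed extracts neat, at 1:5 and at 1:10, and spike a separate aliquot of each with tissue DNA. Rescue by dilution or a suppressed spike means inhibition. If the spike works but the sample's long loci still fail, the DNA is scarce or degraded. Also compare success by cooler, and put the truck samples last if they stand out.

For inhibition, wash intact pellets briefly and gently, spin out debris at low speed, and add an extra column wash. Use an inhibitor-tolerant multiplex mix with BSA at about 0.4 µg/µl. If eluates stay brown, swab the pellet surface instead or use an inhibitor removal column. Keep pellets frozen until processing, because melting snow in the bag makes them soften and leach.

For poor template, use two or three pellets, elute in 50 to 75 µl, run about 40 cycles and favour loci under 200 bp.

Try the revised method on 12 samples with a blank before scaling up, and confirm heterozygotes twice and homozygotes three times.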